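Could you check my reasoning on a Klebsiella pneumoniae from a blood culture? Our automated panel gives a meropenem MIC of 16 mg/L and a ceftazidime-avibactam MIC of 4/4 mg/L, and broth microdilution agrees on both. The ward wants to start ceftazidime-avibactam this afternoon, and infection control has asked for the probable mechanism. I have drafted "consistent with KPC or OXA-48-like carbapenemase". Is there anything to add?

Add ESBL or AmpC with porin loss to your candidates, and write "metallo-β-lactamase (MBL) less likely, not excluded". Then run PCR or a lateral flow assay covering NDM, VIM and IMP, aiming to have the answer before the first dose.

Although avibactam does not inhibit MBLs, some isolates with a working enzyme test susceptible. These enzymes need zinc, and standard media apparently supply too little for certain strains to show resistance. Both your methods share that weakness, so their agreement cannot settle the question.

If you find an MBL, flag the susceptible result as unreliable and phone the ward. Whether such infections respond to the drug is unsettled.

Before attributing the mismatch to zinc, check activity, because the gene could be broken. Incubate 10 µg meropenem disks for four hours in broth suspensions of the isolate with and without 5 mM EDTA, then overnight on a susceptible E. coli lawn. If the plain suspension inactivates meropenem and EDTA enlarges the zone by at least 5 mm, an active MBL is indicated. An accompanying serine carbapenemase can hide that difference.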